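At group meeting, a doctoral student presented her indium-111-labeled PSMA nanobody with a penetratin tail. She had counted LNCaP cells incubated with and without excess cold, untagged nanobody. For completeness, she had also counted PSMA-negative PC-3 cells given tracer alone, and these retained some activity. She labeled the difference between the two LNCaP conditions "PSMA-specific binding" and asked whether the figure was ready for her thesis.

The figure lacks one condition, which is PC-3 cells with blocker. Cold nanobody can strip a penetratin conjugate from receptor-negative cells as well, so true PSMA binding could be smaller than her difference. She should rerun all four conditions together at matched cell amounts, then deduct the blocker-induced loss on PC-3 from that on LNCaP. A PSMA knockout of LNCaP would match the background better. This effect is little studied and the deduction is unvalidated, so she should plot all four bars, letting readers see whether the negative cells respond.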